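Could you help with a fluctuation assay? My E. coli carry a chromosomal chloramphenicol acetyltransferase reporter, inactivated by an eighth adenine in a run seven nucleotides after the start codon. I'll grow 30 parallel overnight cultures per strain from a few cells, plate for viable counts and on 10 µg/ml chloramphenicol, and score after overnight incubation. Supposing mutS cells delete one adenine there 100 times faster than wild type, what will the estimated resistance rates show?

Let's follow a cell through the procedure. Losing one adenine restores the reading frame and the normal enzyme. The broth contains no drug, so revertants accumulate without selection, and starting from a few cells makes it unlikely that we carry one in. Diluent and agar should treat both strains alike. Chloramphenicol does have a second effect, because it blocks synthesis of the very enzyme that gives resistance. However, most revertants will already have made some, and any loss of the newest ones should be similar in both strains.

Could the unreverted gene leak enough to grow? RNA polymerase and ribosomes can slip on adenine runs, and 10 µg/ml is only modestly above the usual inhibitory concentration. But slippage at eight adenines should supply only a small fraction of normal activity from one chromosomal copy. We might see a haze on heavily loaded plates, but true revertants should stand out overnight.

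Then we have other routes to resistance, such as nearby compensating frameshifts or increased efflux. If these matched the wild-type deletion rate and were unaffected by mutS, our 100-fold difference would shrink to about 50-fold. At a tenth of that rate, we would still see about 90-fold. The latter is more plausible, since an eight-base run is a strong slippage hotspot, very roughly 10⁻⁸ to 10⁻⁷ per division even with repair, while ordinary sites mutate at around 10⁻¹⁰ or less. Efflux mutations have a larger target, but usually give marginal resistance and slow colonies at this dose, so overnight scoring excludes many of them.

We should therefore expect the estimated resistance rate to be roughly 100 times higher in mutS, mainly reflecting the intended deletion. We'll need to plate a smaller fraction of the mutS cultures to keep them countable, and include that fraction in the fluctuation calculation.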